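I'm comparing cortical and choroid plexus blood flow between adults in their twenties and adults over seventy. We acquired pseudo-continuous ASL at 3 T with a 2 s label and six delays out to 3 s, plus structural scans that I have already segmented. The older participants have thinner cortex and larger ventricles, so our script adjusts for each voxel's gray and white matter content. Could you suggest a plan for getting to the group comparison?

First give your script a third compartment for cerebrospinal fluid (CSF). Label reaches this fluid and decays slowly there. Your present model passes it mostly to gray matter, raising cortical values by around 10% and plexus values by around 30%, or 40% at long timings. Since your older group has more CSF, this could distort the age effect.

Move all three fraction maps into ASL space, checking that the plexus counts as gray matter. Fit a Buxton curve with an arterial term to each voxel and remove the arterial part.

Then, delay by delay, take each 5×5 window and build a 25×3 matrix P of gray, white and CSF fractions. Solve ΔM = P·m by least squares. Fit your kinetic model to the gray coefficients and compare the resulting flows.

Don't interpret an age difference in the CSF coefficient as altered exchange, because arteries crossing the fluid contribute to it.

Only simulations support the gain in accuracy, so also run your old script and report how much each group shifts.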